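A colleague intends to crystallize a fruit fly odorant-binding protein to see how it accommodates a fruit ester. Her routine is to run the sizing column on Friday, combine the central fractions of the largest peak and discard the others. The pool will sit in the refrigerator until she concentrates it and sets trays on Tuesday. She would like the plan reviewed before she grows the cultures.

She should keep every resolved peak of her protein and screen each separately on the day of the column run. Her routine discards species she has never tested and stores the remainder for four days without knowing whether it keeps.

Those choices can matter. With a certain bacterial protein, the reports are that only the dimer crystallizes, although it begins as the lesser peak. Around three days at 4 °C reportedly make it the greater one, but crystallizability fades with storage. Her insect protein might behave quite differently, and fresh trays of each pool are how she will learn which species to pursue.

Unused protein should be flash-frozen, and trusted once a thawed sample has produced crystals. If a minor dimer gives a repeatable hit, she can set fresh replicates and refrigerate a small share of that preparation for three days. Its dimer, separated again and set immediately at the same concentration in the same condition, must do just as well before she ages more.

I recommend approving the plan with both column and trays moved to Tuesday.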